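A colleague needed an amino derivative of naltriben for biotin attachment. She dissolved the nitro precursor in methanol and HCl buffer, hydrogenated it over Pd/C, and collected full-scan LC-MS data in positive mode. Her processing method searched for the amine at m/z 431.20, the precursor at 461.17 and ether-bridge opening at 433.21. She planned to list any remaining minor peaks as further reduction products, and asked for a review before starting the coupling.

Search the same file for m/z 465.16, the amine plus 33.96, before calling anything a reduction product. That is the mass of the monochlorinated amine. A partner at 467.15 with the same elution profile and roughly a third of the signal supports one chlorine, and the pair should normally be resolved from the desired product.

Her three searches assume that hydrogenation can only stop short or go too far. With HCl present, however, a phenolic morphinan can also acquire chlorine, probably at C-1 or C-2 of the phenol ring. The ability of palladium to dechlorinate arenes does not guarantee protection. Support for this reaction is limited to a related naltrindole, with no established level or mechanism, so she should measure it in her crude without presuming that it occurred.

If the compound is there, the coupling must wait until it is removed, because it can be biotinylated along with the target. She should run future reductions on the free base with acetic acid in place of HCl, which dissolves the substrate without supplying chlorine.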